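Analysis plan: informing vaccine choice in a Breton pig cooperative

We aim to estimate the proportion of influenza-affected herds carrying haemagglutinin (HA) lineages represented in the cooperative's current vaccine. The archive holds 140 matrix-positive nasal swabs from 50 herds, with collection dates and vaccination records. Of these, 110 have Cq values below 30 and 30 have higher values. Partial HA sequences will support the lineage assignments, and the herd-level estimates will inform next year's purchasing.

The conventional first step would be to sequence a universal HA amplicon and analyse whichever samples worked. However, primers developed largely for avian viruses can leave most European swine swabs unread, including strong positives. If losses differ by lineage, apparent vaccine coverage will partly reflect primer fit. We will therefore proceed as follows.

1. We will prepare separate, current regional alignments for H3 and for avian-like, human-like and pandemic H1. Each will supply one primer pair flanking the cleavage site, with a product of 180–230 bases. We will minimise degeneracy, require close 3′ matches and shift poorly fitting primers.
2. All pairs will share one RT-PCR, at 0.2 µM per primer. Subject to the one-step kit's requirements, the programme will be 30 minutes at 48°C, 2 minutes at 94°C, 45 cycles (30 seconds at 94°C, 30 seconds at 55°C and 40 seconds at 68°C), and 2 minutes at 68°C.
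3. Gel-purified products will be sequenced and assigned against lineage references.
4. We will provisionally budget for 110 × 0.9 + 30 ÷ 6, or about 104, sequences. Because these recovery rates are weakly established, a pilot including every lineage will be used to revise them.
5. Lineage-specific multiplex RT-qPCR will be applied to unsequenced swabs, and to a sequenced subset to check agreement. Strong HA failures will be tested for another segment. If that amplifies, we will review primer fit before any repeat.
6. Each herd will count once. We will divide the number whose detected lineages are all represented in the vaccine by the number typed, and give a confidence interval. We will then recalculate over all 50 herds, treating untyped herds first as represented and then as unrepresented.

A shared lineage does not establish protection. Finer matching will require longer sequences and antigenic data.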